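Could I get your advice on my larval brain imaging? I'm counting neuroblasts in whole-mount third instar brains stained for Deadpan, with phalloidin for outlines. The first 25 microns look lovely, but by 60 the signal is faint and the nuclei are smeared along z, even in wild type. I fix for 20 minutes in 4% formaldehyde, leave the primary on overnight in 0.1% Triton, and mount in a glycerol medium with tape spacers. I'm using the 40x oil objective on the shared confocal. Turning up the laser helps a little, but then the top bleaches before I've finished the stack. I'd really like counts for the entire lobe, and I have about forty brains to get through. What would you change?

I'd change the objective first, since smearing with depth suggests refractive index mismatch between oil and glycerol. Try these on a few spare brains:

1. Borrow a glycerol or silicone objective and adjust its correction collar. If you only have oil, equilibrate overnight in a mountant near index 1.52, checking phalloidin compatibility.
2. Improve penetration with 0.3% Triton, two days in primary and overnight in secondary at 4°C. A dim core but bright surface at the same depth points to this problem.
3. Limit bleaching with 1.5 to 2 micron steps, minimal averaging and laser power that ramps with depth.

If the far side stays faint, mount between two coverslips and image from both sides, matching landmarks to avoid double counting. Otherwise, a two-photon microscope is worth borrowing.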